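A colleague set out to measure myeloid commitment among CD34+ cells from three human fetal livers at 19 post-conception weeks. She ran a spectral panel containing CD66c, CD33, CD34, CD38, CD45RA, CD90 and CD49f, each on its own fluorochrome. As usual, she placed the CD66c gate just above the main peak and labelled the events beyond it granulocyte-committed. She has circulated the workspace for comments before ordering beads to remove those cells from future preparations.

The gate treats the main peak as negative, although the cells come from second-trimester liver. In that tissue CD66c, like CD33, covers a large part of the CD34+ population, sometimes perhaps most of it. Her tail may simply be the bright edge of a positive population, and beads would not respect her boundary.

She should restain with Fc block, take thresholds from fluorescence-minus-one controls made with fetal cells, and run adult blood mononuclear cells for brightness comparison. Next she should plot both markers within CD34+CD38−CD45RA− cells coexpressing CD90 and CD49f. The positive proportion in each liver estimates the phenotypic stem cells that depletion would put at risk. The order should go ahead only if that proportion is negligible.

The label should become “CD66c-positive,” with intensity reported beside frequency, because commitment can be established only by sorting and functional assays. Broad expression has not been documented across many panels, so if it looks doubtful she should revisit titration and unmixing and try another clone.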